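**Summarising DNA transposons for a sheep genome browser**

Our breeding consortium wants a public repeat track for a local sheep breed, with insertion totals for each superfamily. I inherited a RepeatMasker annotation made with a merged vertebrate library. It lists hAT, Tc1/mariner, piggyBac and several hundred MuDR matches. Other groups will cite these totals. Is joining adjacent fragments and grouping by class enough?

Verify each family against its superfamily's transposase catalytic domain before publishing a total, starting with MuDR. The class field is simply transcribed from the library, so a misclassified entry makes every one of its matches wrong, however neatly you join them. Mammalian reports of Mutator-like elements (MULEs) have lacked transposase evidence, and that entire row could be unsupported.

First, collect the consensus for every family with matches. Compare its six-frame translations with a trusted protein panel covering the range of MULE clades and other superfamilies, including their relatives hAT and P. No entry being examined belongs in the panel, or it will vouch for itself. Hold back a few divergent, established MULEs too, and confirm that your procedure recognises them.

Next comes the decisive part. Add each candidate to a curated DDE domain alignment with MUSCLE's profile mode, and look at whether the three catalytic positions and adjacent conserved motifs agree. Borderline candidates go into a maximum-likelihood phylogeny, provided they align at all.

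Then look at the element boundaries. MULEs usually duplicate 8–11 bp of target DNA, while their inverted repeats run from nothing to hundreds of bases. Neither these features nor a zinc finger can settle membership. A family with no identifiable transposase qualifies only through termini and target site duplications shared with a verified family.

To catch what the library omitted, query the sheep assembly by tBLASTn with a representative transposase per known clade, and vet the results identically. Revisit any superfamily that is missing from related ruminants, allowing for horizontal transfer.

Finally, total the insertions from verified families and put the others on a separate track. A row with no passing family should say "none confirmed", with its raw count noted underneath. That leaves room for decayed elements that no longer carry the domain. If this work isn't feasible, flag MuDR as unverified. The trouble with Mutator gives no error rate for your other rows, so judge them on their own alignments.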